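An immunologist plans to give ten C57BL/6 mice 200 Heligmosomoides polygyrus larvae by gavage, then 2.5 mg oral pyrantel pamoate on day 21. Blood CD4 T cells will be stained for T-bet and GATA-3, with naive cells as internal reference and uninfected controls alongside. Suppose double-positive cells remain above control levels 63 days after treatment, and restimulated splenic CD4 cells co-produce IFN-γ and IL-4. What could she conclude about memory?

Let's start with what has to be gone before we call anything memory. If worms survived treatment, they could keep generating fresh effectors that look like a lasting population. But H. polygyrus larvae return from the gut wall to the lumen by about day 10, so on day 21 we are treating exposed adults. Our dose is roughly 100 mg/kg or more, which should clear them, and they don't multiply within the host. To explain a group-wide signal, we would need treatment failure in many mice, which is unlikely. Faecal egg counts and a look in the intestine at harvest would confirm clearance.

Next, could we be seeing a mixture of Th1 and Th2 cells, or staining background? Both factors are measured in each cell against naive cells and uninfected controls, and IFN-γ and IL-4 from the same cells would give independent, functional support.

So she can conclude that infection leaves a hybrid Th1/Th2 population that persists into the memory phase, at least nine weeks after treatment, and retains both effector programmes. That supports the hybrid state being a durable part of memory. Showing that individual cells never switch state, or that they protect against reinfection, would take transfer or challenge experiments.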